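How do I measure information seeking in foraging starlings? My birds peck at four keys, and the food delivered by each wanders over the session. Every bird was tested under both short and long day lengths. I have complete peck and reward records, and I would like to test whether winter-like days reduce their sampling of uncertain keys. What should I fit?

A quick fit could report no seasonal change even though exploration has dropped. Birds may favour keys pecked several trials earlier, whatever those paid. A model that remembers only the last peck treats this as avoiding the unknown. Should short days reduce both repetition and exploration, the two changes can cancel in your estimate.

The most useful fix is a fading record of all pecks. Start H at zero each session. After a trial, multiply every key's H by 1 − α, then add α to the pecked key. Estimate α between 0 and 1.

Predict the next peck with a softmax over β(μ + φU + ρH). Here μ is Kalman-filtered reward, and U is how many distinct rival keys were sampled since that key's last peck, or 3 if it is untried. Fit birds hierarchically, letting day length shift β, φ, ρ and probit α, and read exploration from φ.

Your starlings may not have long habits, so check. Within each day length, cross-validate trace against last-peck models, each with the count and with Kalman uncertainty. If α is near 1 in both conditions, the last-peck model is enough.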